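A second means of support can conceal the failure of the first. I've been reading about lamins, which line the nucleus by assembling into a mesh and often by a lipid anchor too. A mutant that assembles badly can sit at the rim, looking normal, until its anchor is also removed.

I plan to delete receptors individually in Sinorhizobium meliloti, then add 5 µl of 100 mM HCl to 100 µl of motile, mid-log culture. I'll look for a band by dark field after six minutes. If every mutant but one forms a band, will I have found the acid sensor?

My readout shows where things end up, and that can stay normal whenever another mechanism takes over. The band is my nuclear rim, and a remaining receptor could be my anchor. I might discard real sensors.

Lamins don't warn me about the bandless mutant, though. That warning comes from Helicobacter pylori, where such mutants can still flee acid, probably because the band assay acidifies everything. Mine might too, and complementation wouldn't tell me.

I could claim only a requirement for banding after bulk addition. I'll titrate my medium, then film single and combined deletions for their first 30 seconds beside a needle releasing 25–100 mM HCl at about 0.4 picolitres per minute. With bulk pH unchanged, a strain lacking all its acid sensors should stay put.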